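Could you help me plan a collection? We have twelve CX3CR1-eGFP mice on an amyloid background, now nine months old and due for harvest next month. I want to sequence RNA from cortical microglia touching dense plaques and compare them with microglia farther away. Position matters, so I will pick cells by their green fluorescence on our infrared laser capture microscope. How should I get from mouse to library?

Most people would first snap-freeze a brain, find the fluorescence weak, and switch to paraformaldehyde. That restores visibility at the expense of RNA yield and quality. Soluble eGFP does not need fixation for this job. Give the unfixed brain sucrose before freezing, and bright cells stay identifiable through ethanol and xylene, with an RNA integrity number (RIN) above 8 achievable.

The first two steps matter most.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS, without fixative.
2. Refrigerate the brain overnight in 30% sucrose in PBS.
3. Freeze in −40 °C isopentane and store at −80 °C for one day to six months.
4. Cut 8-µm sections onto glass at −25 °C. Use them within two days, storing them at −80 °C.
5. Put frozen slides directly into 70% ethanol for one minute.
6. Stain plaques for one minute in 0.165% thiazine red in 75% ethanol. Rinse in 75% ethanol three times, for 15 seconds each.
7. Give slides one minute each in 95%, 100% and 100% ethanol, then two five-minute xylene baths.
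8. Vacuum-dry for at least an hour. Capture within three hours of removal, with humidity controlled.
9. Pick cells at 20× with a roughly 7.5-µm spot, tuning power and pulses per slide. Lyse after each session and freeze the lysate.
10. Pool about 400 cells per mouse and location for column extraction and ultra-low-input poly(A) libraries. No crosslink reversal is needed.

The evidence comes from one laboratory, so try a spare mouse first. Check visibility after full drying and measure RIN on leftover tissue. Consider fixation or rapid immunolabelling only if that fails.

After sequencing, compare housekeeping-normalized markers with whole cortex. Expect roughly tenfold microglial enrichment, depleted neuronal, astrocyte and oligodendrocyte markers, and low immediate early gene expression. Check macrophage and monocyte markers too. Neighbouring processes come along, so confirm key hits by in situ hybridization.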